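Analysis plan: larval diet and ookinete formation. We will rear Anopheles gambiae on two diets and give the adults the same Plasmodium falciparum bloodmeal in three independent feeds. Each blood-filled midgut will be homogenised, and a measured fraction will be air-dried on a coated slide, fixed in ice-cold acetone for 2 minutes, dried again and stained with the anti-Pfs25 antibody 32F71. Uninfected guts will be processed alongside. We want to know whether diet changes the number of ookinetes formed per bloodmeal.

The usual approach is to count fluorescent ookinetes and take the count at face value, and its flaw is that a stain which misses parasites looks just like an absence of parasites. That happens with 32F71 on paraformaldehyde-fixed epithelial sheets, where heavily infected guts appear as empty as uninfected controls. The evidence is limited and the cause unresolved, but such sheets need checking against a known infected cohort, with Giemsa-stained serial sections used meanwhile.

Our samples are air-dried, acetone-fixed homogenates, in which 32F71 does detect bloodmeal stages. Homogenising destroys information about position, but our question concerns only how many ookinetes form.

A reader unaware of diet will therefore count ookinetes, distinguishing them from round forms by shape. We will divide each count by the fraction of homogenate examined to obtain ookinetes per gut, and use the uninfected slides to check background. Diets will be compared with a negative binomial model that includes feed as a blocking factor.

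We will use the stain as planned, retain zero counts, and report the ratio between diets with its confidence interval.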